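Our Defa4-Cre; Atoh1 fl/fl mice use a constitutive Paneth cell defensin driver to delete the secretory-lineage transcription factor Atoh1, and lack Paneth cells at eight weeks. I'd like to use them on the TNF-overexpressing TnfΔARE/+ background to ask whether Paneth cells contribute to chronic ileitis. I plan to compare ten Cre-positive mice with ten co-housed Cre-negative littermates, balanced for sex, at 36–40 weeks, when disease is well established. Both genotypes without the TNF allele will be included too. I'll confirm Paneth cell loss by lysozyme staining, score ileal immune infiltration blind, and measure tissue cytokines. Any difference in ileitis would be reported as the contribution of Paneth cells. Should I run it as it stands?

Co-housed littermates, balanced sexes and blind scoring cover the usual confounders, and the groups without the TNF allele will reveal any inflammation caused by the deletion alone. Advanced ileitis can itself deplete Paneth cells, which could narrow your contrast by 36–40 weeks, although the controls will still have had them while disease developed.

The harder issue is whether the deletion stays confined to Paneth cells. Your Cre is available throughout life, and any cell that expresses it passes the deletion to its descendants. Paneth-lineage cells can regain stem cell behaviour during injury and inflammation, and removing Atoh1, which maintains secretory commitment, may encourage that reversion. If such a cell takes over a crypt, that crypt can no longer make goblet or enteroendocrine cells either. Even rare events could accumulate over nine months.

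That would change your interpretation, because goblet cell loss weakens the mucus barrier and could aggravate ileitis independently of Paneth cells. Lysozyme staining would look like a successful ablation either way. Neither the eight-week phenotype nor the mice without the TNF allele can exclude it, since the spread may depend on both age and inflammation. It remains an unmeasured risk, but it could produce exactly the difference you intend to report.

I would therefore not run it as it stands. Before committing the full cohort, take a few Cre-positive and Cre-negative TnfΔARE/+ mice to the intended age and stain ileal Swiss rolls for MUC2 and chromogranin A. Look for whole crypt-villus units lacking secretory cells, as distinct from the diffuse depletion that inflammation causes. Proceed with the Paneth cell interpretation only if those lineages are preserved, since otherwise you would be measuring the effect of broader secretory cell loss.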